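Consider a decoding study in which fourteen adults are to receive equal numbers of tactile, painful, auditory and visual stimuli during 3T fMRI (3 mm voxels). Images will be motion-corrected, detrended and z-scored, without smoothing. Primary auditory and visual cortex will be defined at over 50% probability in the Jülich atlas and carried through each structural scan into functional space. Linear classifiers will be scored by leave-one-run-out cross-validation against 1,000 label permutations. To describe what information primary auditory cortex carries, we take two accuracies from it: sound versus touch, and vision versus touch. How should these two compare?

Imagine that you ended up describing auditory cortex wrongly, despite clean cross-validation and a permutation null centred on 50%. Those checks establish that the voxels contain information, but they cannot tell you which tissue produced it. Working backwards, the step they miss is the transfer of the atlas mask into functional space.

Heschl's gyrus lies just across the Sylvian fissure from the parietal operculum and beside the posterior insula, both of which respond strongly to touch. With 3 mm voxels, a small registration error or a shared vein could bring some tactile signal into the mask. Vision versus touch might then be decodable for reasons unrelated to primary auditory cortex.

How much would that matter here? Your 50% threshold favours the core of the area, registration goes through each person's anatomy, and you do not smooth, so contamination should be confined to a minority of edge voxels. That could add a few points to a weak accuracy. To erase the difference between your two accuracies, however, the leaked signal would have to rival the direct sound response across the core, or push both comparisons to ceiling. Neither is likely. Touch also appears in both comparisons, so leakage would tend to help both. Scanner noise could narrow the gap by masking the sound, but a clearly audible stimulus still drives auditory cortex well during imaging.

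You should expect sound versus touch to be clearly the more accurate, because it contrasts the region's principal input with a non-preferred one. Vision versus touch should be lower, probably modestly above chance, since it depends on differences between weaker cross-modal responses. That would mean the region chiefly signals sound while carrying some information about other stimuli. If you want to localize that smaller effect firmly, repeat it with an eroded mask, but the ordering should hold.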